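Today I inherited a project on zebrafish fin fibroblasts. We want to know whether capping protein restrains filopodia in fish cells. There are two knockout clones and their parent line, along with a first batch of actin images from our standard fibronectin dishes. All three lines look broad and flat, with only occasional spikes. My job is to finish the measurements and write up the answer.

More counting on those dishes will not settle this. Mouse fibroblasts without capping protein can look negative on fibronectin, where they build heavy stress fibers and adhesions, yet become spiky when attachment is weak. I don't know whether fish cells do likewise, so I should vary adhesion before claiming a species difference.

Uncoated glass and poly-L-lysine will be my main conditions, with fibronectin kept for comparison. Each gets all three lines at low density in the same serum. I'll pilot the timing and take the first point when all have attached and the parent has finished spreading. Gentle fixation in warm 4% paraformaldehyde for 20 minutes should help retain poorly anchored cells.

From unsaturated phalloidin projections, I'll score filopodia number and length, subtract the parent's values within each surface, and see whether that gap widens as adhesion weakens. Vinculin will reveal any oversized adhesions, and live imaging will show whether spikes grow outward or are left by a retreating edge. Each conclusion will specify its surface.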